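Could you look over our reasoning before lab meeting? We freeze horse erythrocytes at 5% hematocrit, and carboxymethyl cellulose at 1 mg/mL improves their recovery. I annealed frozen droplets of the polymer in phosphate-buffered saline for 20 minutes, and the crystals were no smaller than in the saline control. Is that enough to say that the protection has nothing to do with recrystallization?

Not yet, because your droplets lacked erythrocytes, which may bring out activity the polymer lacks alone. That effect is not established for your polymer, so test it directly.

Prepare washed cells at 5% hematocrit with and without 1 mg/mL polymer, and anneal them alongside your original pair in independent triplicates. The untreated cells account for simple obstruction of ice growth. Calculate the treated-to-untreated grain size ratio for each pair. A ratio with cells clearly under both one and the cell-free ratio indicates cell-dependent inhibition. Meanwhile, tell the meeting that activity with cells remains untested.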